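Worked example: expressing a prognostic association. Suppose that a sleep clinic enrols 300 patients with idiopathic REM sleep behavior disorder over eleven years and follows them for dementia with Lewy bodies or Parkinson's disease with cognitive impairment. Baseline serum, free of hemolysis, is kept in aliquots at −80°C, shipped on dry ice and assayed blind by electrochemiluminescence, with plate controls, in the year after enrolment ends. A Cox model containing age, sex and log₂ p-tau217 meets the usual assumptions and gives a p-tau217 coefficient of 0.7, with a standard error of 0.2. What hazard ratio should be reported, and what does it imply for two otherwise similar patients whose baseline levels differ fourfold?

Because p-tau217 enters the model as log₂, a one-unit increase represents a doubling, and exponentiating the coefficient gives the hazard ratio per doubling.

Storage time deserves consideration, since the oldest samples come from the patients with the longest potential follow-up. However, a Cox model compares patients still at risk at the same time since baseline, so longer observation does not itself create an association. Drift would mainly add noise and weaken the coefficient, unless risk also varied with enrolment date. Generating a coefficient of 0.7 would require both substantial drift and a marked change in prognosis across recruitment years. In aliquots held at −80°C, drift is likely to be small beside the severalfold differences between patients, so it is unlikely to alter the interpretation.

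The hazard ratio to report is therefore exp(0.7), or about 2.0 per doubling, adjusted for age and sex. Its 95% confidence interval is exp(0.7 ± 1.96 × 0.2), or 1.36 to 2.98. A fourfold difference is two doublings, so the patient with the higher level has exp(1.4), or about 4.1 times the hazard (95% interval 1.85 to 8.88). This compares rates of diagnosis among patients still free of the outcome, and does not mean four times the probability of eventually developing it.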